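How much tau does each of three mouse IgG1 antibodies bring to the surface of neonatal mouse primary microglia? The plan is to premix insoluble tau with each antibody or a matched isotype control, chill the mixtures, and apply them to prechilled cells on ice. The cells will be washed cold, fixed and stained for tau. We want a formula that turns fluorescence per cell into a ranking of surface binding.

Begin by accounting for the tau associated with a washed cell:

Cellular tau = surface tau + internalised tau − degraded tau.

In warm cultures, the last two terms both grow, and a single image cannot separate them. That is why brightness misleads when neonatal mouse primary microglia are continuously exposed to low-dose insoluble tau. There, active mouse IgG1 antibodies dim the cells, and preventing Fcγ receptor engagement can raise staining to about twice control.

These cells, however, are on ice. Internalisation and degradation are essentially stopped, so the account reduces to:

Cellular tau ≈ surface tau.

Within the detector's linear range, measured fluorescence is F = B + kS, where B is background, S is surface tau and k is the signal per unit of tau. Subtracting B and dividing by the control cancels k:

S(candidate)/S(isotype) = [F(candidate) − B]/[F(isotype) − B].

Brighter cells therefore do carry more bound tau, and the ordinary procedure follows.

1. Use equal tau and antibody concentrations and the same incubation time for every mixture. Include cells without tau to measure B.
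2. Keep the cells and solutions cold through binding and washing, and fix before any warming, so that the simplified account holds.
3. Detect tau with a non-mouse antibody against a distant epitope. This avoids detecting the test antibody or competing with it for its site.
4. Image all wells with identical, unsaturated settings and calculate fluorescence per cell.
5. Subtract background and form the ratio within each cell preparation. If the isotype signal is close to background, compare the background-subtracted values directly, which gives the same order.

Report the result as surface-bound tau, and rank the three antibodies from brightest to dimmest.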